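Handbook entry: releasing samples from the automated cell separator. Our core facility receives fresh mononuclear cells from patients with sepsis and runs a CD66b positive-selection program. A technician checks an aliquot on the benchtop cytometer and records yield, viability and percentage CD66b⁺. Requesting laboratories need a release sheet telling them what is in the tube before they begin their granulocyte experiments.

Include CD14 in every release stain, because CD66b beads can retain monocytic cells from septic blood.

1. Gate live singlets broadly, since a tight granulocyte scatter gate hides monocytes.
2. Display CD66b against CD14, using fluorescence-minus-one controls to distinguish dim staining from background.
3. Record CD66b-high CD14⁻ granulocytic and CD66b-low CD14⁺ monocytic percentages separately, since both contribute to CD66b purity.
4. Label the tube "CD66b⁺ enriched cells" with both figures, so nobody assumes it holds only granulocytes.
5. Repeat this on every run, because evidence is limited and our separator's usual mixture is unknown.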